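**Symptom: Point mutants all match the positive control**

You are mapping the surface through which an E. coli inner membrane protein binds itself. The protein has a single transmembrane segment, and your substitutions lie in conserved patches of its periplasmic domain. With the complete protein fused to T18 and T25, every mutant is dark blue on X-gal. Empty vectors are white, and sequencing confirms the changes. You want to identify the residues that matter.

**Likely cause:** Membrane-anchored fusions can keep the reporter fully on despite weakened binding.

**Remedy:** Express just the periplasmic region, whole and without a signal peptide, so it remains cytoplasmic. Substitute the tags for the tail and transmembrane segment, and mutate both partners. Verify a strong wild-type signal, then rescreen. Treat fading as a candidate defect when immunoblots show intact fusions, whatever the anchored version shows.

**Exceptions:** Crosslink the full-length protein instead if the wild-type domain is negative, folding needs periplasmic disulfides or cofactors, or the transmembrane segment drives association.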